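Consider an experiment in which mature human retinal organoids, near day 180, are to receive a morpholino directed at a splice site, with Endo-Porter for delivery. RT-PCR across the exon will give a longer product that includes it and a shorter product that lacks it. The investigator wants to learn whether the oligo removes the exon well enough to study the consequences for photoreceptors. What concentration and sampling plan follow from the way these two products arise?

Begin with the measurement. If S and L are the molar amounts of the short and long products, the skipped fraction is f = S/(S + L). It describes the RNA present at harvest.

To contribute to S, a morpholino must reach a cell, enter its nucleus and bind a transcript before splicing. Messages already spliced remain in L until they decay. Thus f depends on exposure and elapsed time as well as oligo quality, and one small early value cannot separate these.

The reasoning does not supply a timescale, which has to come from observation. For PROM1 exon 4 at this age, f rises over four weeks, reaching roughly a third after one dose and just over half with weekly doses. That knowledge covers one oligo in one line, so other targets need checking. The steps follow.

First, establish activity separately. Compare acceptor-site and donor-site candidates with a control morpholino in a short screen at 25 to 250 µM. Prefer one that works to one that stays at background.

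Second, lower the concentration to 10 µM, with 6 µM Endo-Porter. Toxicity grows from 25 µM upward, so forcing a large early f would confound the phenotype.

Third, dose weekly for four weeks. The rise after a single dose could reflect delayed action inside cells or continued uptake from the medium. Which applies is unresolved, and under the second a washout could halt it.

Fourth, give age-matched organoids control morpholino on the same schedule, since the tissue matures during the month. Track lactate dehydrogenase release against untreated organoids, because repeated dosing is not yet known to be harmless at this age.

Finally, measure f and the phenotype together. An early f that is already sufficient would answer a question about splicing alone. This question concerns photoreceptors, so make the judgment at week 4.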